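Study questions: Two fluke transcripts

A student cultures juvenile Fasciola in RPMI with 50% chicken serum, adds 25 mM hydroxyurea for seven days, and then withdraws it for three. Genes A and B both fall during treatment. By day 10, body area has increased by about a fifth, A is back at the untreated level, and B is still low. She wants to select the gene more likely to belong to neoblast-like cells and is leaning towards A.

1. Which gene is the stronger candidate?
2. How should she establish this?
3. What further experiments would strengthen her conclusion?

Answer 1. Gene B is provisionally stronger. Choosing A assumes that proliferation restarted when growth did. After this regimen, enlarging worms can still have only about a seventh as many labelled nuclei as controls. A neoblast transcript should therefore remain low. An isolated rebound more likely reflects general growth or relief from drug stress.

Answer 2. She should sample treated and age-matched untreated worms on days 7 and 10, replacing hydroxyurea daily during exposure because it is unstable in solution. EdU schedules must match between groups. Continuous labelling with 500 µM EdU also marks descendants, so she should give separate worms a final 24-hour pulse to measure current proliferation.

She should then measure nanos and argonaute alongside A and B, and calculate treated value divided by age-matched control value for every readout. The markers set the expected transcript decrease, since mRNA need not fall in proportion to nuclear counts. If EdU and the markers stay low, she should advance B, provided it follows them. If they recover, a true neoblast transcript should recover too, which would favour A. This check matters because the evidence for failed recovery is confined to one regimen, and the transcript response is inferred. Neither cell death nor permanent loss is established.

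Answer 3. For a valid rebound test, she must first pilot lower doses, shorter exposures and longer washouts. She should choose the mildest treatment that suppresses EdU labelling and verify that labelling returns. Growth inhibition appears from about 10 mM, but she cannot assume that dose is reversible.

She should also cross-check without the drug. Seven days without serum should leave roughly a fifth as many labelled nuclei as culture with serum, and a neoblast transcript should decline with the markers. Finally, she should confirm specificity by in situ co-localisation.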